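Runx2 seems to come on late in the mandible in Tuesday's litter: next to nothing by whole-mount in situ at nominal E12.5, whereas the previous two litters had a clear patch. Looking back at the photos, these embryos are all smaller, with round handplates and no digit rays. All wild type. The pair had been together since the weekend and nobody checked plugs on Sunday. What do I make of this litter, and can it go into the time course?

This litter is most likely just younger than you thought. Round handplates without digit rays suggest about E11.5, when little mandibular Runx2 is unsurprising. With a missed plug check, the date is unreliable, and mating a night later than assumed would explain it.

It can go into the time course at its morphological stage. Stage each embryo from the limb photos, using eMOSS on hindlimb outlines or Theiler criteria, and count tail somites if you still have the specimens. Restage the earlier litters the same way, and flag this one's mating date as uncertain.

To check that the staining worked, look for an internal positive, such as the shoulder or humerus. If everything is blank, rerun spare littermates alongside a definite E12.5. Whole mounts can miss faint jaw expression even when the limb stains, so check this stage on fresh-frozen sections if you need an exact onset. From now on, check plugs every morning or separate pairs over weekends.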